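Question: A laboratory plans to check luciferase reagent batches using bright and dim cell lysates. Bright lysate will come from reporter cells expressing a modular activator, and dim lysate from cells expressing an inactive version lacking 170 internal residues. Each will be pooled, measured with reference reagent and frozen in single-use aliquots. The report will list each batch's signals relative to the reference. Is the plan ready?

Model answer: The plan uses a large deletion to eliminate an activity. Such a mutant may be inactive because an intact neighbouring segment has been disabled, so it can mislead anyone who credits the missing region or its binding partner.

That could well be true of this mutant, but nobody is assigning activity to a region. The laboratory needs a lysate containing little luciferase, and measures that property directly. Whatever makes the activator fail, every reagent batch meets the same amount of enzyme.

The plan is ready. Prepare both pools, freeze the aliquots, and compare each batch with the reference as proposed.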